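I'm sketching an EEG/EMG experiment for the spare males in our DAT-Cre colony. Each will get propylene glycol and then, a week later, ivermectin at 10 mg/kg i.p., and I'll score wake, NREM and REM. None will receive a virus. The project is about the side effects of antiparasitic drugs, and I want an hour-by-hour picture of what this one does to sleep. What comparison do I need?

I should simply compare ivermectin with vehicle in each mouse. I'd need more if I were using GluCl to silence neurons, since this dose increases waking and reduces NREM and REM sleep by itself, and I could wrongly credit that to the cells. But my mice will have no introduced channel, and the drug's own action is exactly what I want to measure. I'll keep the planned dose, match the injection volumes and circadian times, and plot the paired hourly differences with confidence intervals.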